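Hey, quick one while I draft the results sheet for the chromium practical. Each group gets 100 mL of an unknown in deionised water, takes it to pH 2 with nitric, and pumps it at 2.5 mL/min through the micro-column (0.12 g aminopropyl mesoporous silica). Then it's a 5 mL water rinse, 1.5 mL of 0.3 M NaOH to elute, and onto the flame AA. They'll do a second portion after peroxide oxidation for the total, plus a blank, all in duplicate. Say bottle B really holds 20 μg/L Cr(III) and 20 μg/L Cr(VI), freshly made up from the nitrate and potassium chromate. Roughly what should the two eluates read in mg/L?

They should read about 1.3 mg/L for the untreated portion, which is Cr(VI) alone, and about 2.7 mg/L for the oxidised portion, which is total chromium. Those are blank-corrected values at full recovery, so student results may come in a little lower.

Going from 100 mL to 1.5 mL concentrates the chromium about 67-fold. The untreated portion delivers 2 μg of Cr(VI), giving 1.33 mg/L. After oxidation, all 4 μg is Cr(VI), giving 2.67 mg/L. The difference, divided by 67, returns the 20 μg/L of Cr(III).

Flame AA can't tell the oxidation states apart, so could some Cr(III) stick to the column and inflate the first reading? It would need free amines or deprotonated silanols to bind to, or a pH high enough to precipitate the hydroxide. At pH 2 it has none of those. The amines are protonated, the silanols are essentially neutral, and Cr(III) freshly made from the nitrate is a hydrated cation, repelled by the positive surface. Deionised water supplies no ligands to make it anionic, either. It runs through, and the rinse clears what remains between the particles. Even 0.2 mL of sample left behind would carry only 4 ng, against 2,000 ng of Cr(VI).

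Cr(VI), meanwhile, is mostly HCrO₄⁻ at that pH and is held by the ammonium groups. At a typical loading of roughly 1 to 2 mmol/g, the column has 0.1 to 0.2 mmol of sites for less than 0.1 μmol of chromium. The 0.45 mmol of NaOH is enough to deprotonate them and release the chromate.

For the sheet, put 1.3 and 2.7 mg/L for bottle B, working back to 20 μg/L Cr(VI), 40 μg/L total and 20 μg/L Cr(III) by difference.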